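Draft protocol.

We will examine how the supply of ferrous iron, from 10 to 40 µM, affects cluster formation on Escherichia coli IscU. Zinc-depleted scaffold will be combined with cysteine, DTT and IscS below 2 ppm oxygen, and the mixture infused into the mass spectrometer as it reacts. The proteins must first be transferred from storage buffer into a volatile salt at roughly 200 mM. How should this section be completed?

Comments.

The unspecified salt will be by far the most abundant solute in a working reaction. At such levels, side effects too small to notice in dilute solution can govern the result. Plant histologists meet this when salty washes make certain antibodies stain faintly, probably through weakened binding, so that their target seems to be missing.

Your equivalent of the wash is the spray buffer. An inhibitory one would depress the rates, and you might read the resulting curve as the scaffold's own response to iron. The standard pick, ammonium acetate, does inhibit IscS-driven assembly. Competition for ferrous iron is one unproven explanation, which would be especially awkward for your question. I would write the section this way.

1. Exchange both proteins into deoxygenated 200 mM ammonium formate, pH 8.0, and use 10 µM IscU with 0.2 µM IscS.
2. Since formate is not harmless either, run the iron series at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0, comparing initial slopes.
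3. Infuse fresh formate reactions for 25–30 minutes, check them against the optical traces, and report the rates as comparisons within formate.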